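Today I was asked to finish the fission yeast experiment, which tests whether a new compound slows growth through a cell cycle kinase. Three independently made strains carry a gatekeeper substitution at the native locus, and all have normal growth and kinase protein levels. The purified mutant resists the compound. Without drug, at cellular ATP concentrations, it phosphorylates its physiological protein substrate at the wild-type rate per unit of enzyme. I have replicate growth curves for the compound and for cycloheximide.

A quick EC50 ratio would wrongly suggest off-target action if the substitution had weakened the kinase and left the cells depending on another one that the compound also blocks. Healthy growth wouldn't reassure me, since cells can look fine on half the activity. With such an allele, I'd want a selective backup inhibitor and a backup-sparing target inhibitor on the plates.

But this mutant phosphorylates a separate substrate at the normal rate, and the cells make the normal amount of it. There is no shortfall for another kinase to cover, so the standard comparison is appropriate and I already have the data.

I'll fit each curve and calculate R = EC50(mutant)/EC50(wild type) within each experiment. Then I'll average the log ratios for each strain and convert the mean and its confidence limits back to fold changes. If R is clearly above one for the compound and near one for cycloheximide, I'll report support for on-target action. If the compound's interval sits tightly around one, I'll report that something else probably limits growth at those doses.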